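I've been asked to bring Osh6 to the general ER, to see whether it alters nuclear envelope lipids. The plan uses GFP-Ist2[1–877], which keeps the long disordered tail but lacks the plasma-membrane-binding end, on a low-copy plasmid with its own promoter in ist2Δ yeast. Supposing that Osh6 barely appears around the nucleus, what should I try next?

Competition from endogenous Ist2 would be the first thought, but this strain has none. What bothers me is that we remove a piece and assume everything else carries on.

Functions lean on shared structure, so one edit can knock out several. When the energy sensor AMPK is made in bacteria, replacing a cysteine also eliminates a phosphorylation that supports drug binding, possibly because oxidation of that cysteine drives it. A working enzyme can then look unresponsive.

My anchor may likewise be keeping the tail usable. I could wrongly decide that Osh6 needs the plasma membrane to stay on Ist2.

In fact, this truncation can mislocalize and seemingly aggregate, even at these expression settings. A prenylation anchor rescues it, so the tail probably needs two attachments, but that would send Osh6 back to the cortex. Reports conflict, so I'll first image it beside full-length Ist2 and an ER marker.

If stray puncta recur, I won't hunt for dimmer colonies. I'll graft the Osh6-binding residues, 704–761, onto another ER protein, trying spacers of 23 and 40 residues. That's untested, so I'll look for a nuclear ring and compare Osh6 recruitment with a binding-site mutant.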